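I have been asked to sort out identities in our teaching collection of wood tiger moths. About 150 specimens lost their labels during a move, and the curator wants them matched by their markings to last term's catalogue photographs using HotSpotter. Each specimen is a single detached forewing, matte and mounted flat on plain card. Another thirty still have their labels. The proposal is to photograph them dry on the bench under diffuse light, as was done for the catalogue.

My first thought is whether the camera will record anything that could pass for pigment. That happens with live frogs, whose muscles and bumpy skin cast shadows even after drying and shading. Their skin also shines, and their folded legs hide markings. For them I would use shallow, clean water and have someone gently hold the legs back by the ankles.

These specimens, though, are flat, matte wings fixed to card. They have no appreciable relief or gloss for water to suppress, and no posture to change. Ordinary dry photography is right, so I will go ahead as proposed.

1. I will give every card a temporary number and check that nothing loose is lying over the wing.
2. I will reproduce the catalogue's diffuse lighting, keep the flash off and set the camera square to the card, with the entire wing in frame.
3. I will keep the sharpest picture and adjust its exposure if the markings are hard to see.
4. I will turn all the images the same way and select the whole wing, leaving out any writing.
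5. I will query the thirty labelled wings against the full catalogue, making sure each has exactly one true match there. For ranks 1, 10 and 20, I will count the true matches placed worse than that rank and divide by thirty. These false rejection rates will give me a rough guide to how many candidates to inspect.
6. I will look at where the matched features lie in any failures, in case I have included a card edge. I will also ask the curator to judge a few queries whose catalogue entries I have removed, to see whether wrong matches get accepted.

Then I will run the unlabelled wings, confirm each identity by eye and write the replacement labels. Any wing without a convincing match will keep its temporary number.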